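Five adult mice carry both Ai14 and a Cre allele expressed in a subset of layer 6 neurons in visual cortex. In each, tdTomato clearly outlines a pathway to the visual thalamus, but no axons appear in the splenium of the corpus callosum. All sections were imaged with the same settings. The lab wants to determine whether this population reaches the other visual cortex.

**1. Does the clear thalamic pathway show that callosal axons would have been seen?**

No. Crowded axons pool their fluorescence, whereas isolated ones may fall below detection, so a whole projection can go unseen. Matching settings and repeated animals preserve that limitation.

**2. Which experiment would address the question?**

Label one hemisphere brightly with a Cre-dependent virus, for instance 200 nL of AAV2-CAG-Flex-ArchT-GFP expressed for three to four weeks. Strong labeling exposes fine fibers, and a one-sided source distinguishes incoming axons from local ones. Include large injections and multiple areas. Verify that the green cells are also red and occupy only the targeted layer and side. Then scan serial sections of the splenium and opposite cortex, starting at the matching location.

**3. If the splenium is still empty, is the projection absent?**

Not necessarily, because branches can appear in the target without an identifiable crossing. If the target is empty too, report nondetection for those areas and injection sizes, then check with independent tracing. Evidence on how commonly pathways are missed remains sparse.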